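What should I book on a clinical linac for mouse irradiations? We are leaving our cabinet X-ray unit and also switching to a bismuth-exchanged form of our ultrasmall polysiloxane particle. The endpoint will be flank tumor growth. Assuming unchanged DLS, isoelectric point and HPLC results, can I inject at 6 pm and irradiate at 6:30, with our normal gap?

Get the new particle's time course before booking. Whatever the beam, exchanged polysiloxanes can look identical in those tests while persisting longer in mouse blood and spending a day in tumors that the parent leaves within hours.

Compare equal intravenous mass doses, running ICP-MS on digested blood, tumor and organs from 1, 4 and 24 hours and 7 days. Use three mice per formulation per point, plus uninjected blanks. Anticipate retention, pencil in the following evening, and finalize the hour for when blood is clear but tumor metal is still high.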